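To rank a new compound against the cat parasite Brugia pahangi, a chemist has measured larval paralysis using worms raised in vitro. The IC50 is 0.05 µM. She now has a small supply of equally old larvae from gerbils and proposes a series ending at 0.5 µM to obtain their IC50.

Start from the simplest response, paralysed fraction = C/(IC50 + C). Dosing at m times the cultured IC50, in worms s times less sensitive, gives m/(m + s). Exceeding half therefore requires m > s, and her series covers only shifts below tenfold.

In heartworm, s can exceed 100, probably because culture yields frail, underdeveloped larvae. She should allow for this with m = 300–1,000, reaching 15–50 µM if soluble. That precedent is slender and may not transfer to Brugia, so she must measure s by testing both sources side by side.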